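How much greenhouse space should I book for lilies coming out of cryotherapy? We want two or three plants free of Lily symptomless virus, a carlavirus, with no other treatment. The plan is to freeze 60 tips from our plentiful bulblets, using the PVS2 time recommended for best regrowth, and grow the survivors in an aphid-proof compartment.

Reinfection would be most people's worry, but your compartment covers that. Your booking, though, rests on a setting designed to keep cells alive, borrowed for a job that needs certain cells dead. Such settings probably save the targets along with everything else. If infected cells beside the meristem survive, you'll fill a bench with lilies you must discard.

I suspect this because Potato virus S, another carlavirus, withstands ordinary cryotherapy. On sparse evidence, clearing it takes PVS2 exposure extended until merely 3–5% of frozen tips regrow. Shortened or moderately extended times fail, and so does prolonged PVS2 alone.

Schedule a pilot first, starting around potato's 135 minutes at 22°C and moving in 15-minute steps to find that level in lily. Then freeze nearer 400 tips than 60, which would give 12–20 shoots. RT-qPCR at three months should reveal whether the approach transfers. Book room for twenty pots at most, for three further months, and retest at the end.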